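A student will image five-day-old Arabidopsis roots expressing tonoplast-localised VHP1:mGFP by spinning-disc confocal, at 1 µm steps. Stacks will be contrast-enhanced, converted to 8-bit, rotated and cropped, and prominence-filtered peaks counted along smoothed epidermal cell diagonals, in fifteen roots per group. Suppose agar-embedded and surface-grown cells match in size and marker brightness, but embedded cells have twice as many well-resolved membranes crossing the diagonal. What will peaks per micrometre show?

I start with what the measurement counts. Each time the diagonal crosses a resolved stretch of tonoplast, the intensity profile rises and falls, giving one peak. The cells match in size, so the diagonals are about equally long, and twice the crossings should give twice the peaks per micrometre unless processing loses or invents peaks.

I wonder first about contrast enhancement and 8-bit conversion, since both change the values on which the prominence filter acts. A linear stretch preserves the positions of maxima, and 256 grey levels are ample for a membrane that stands clearly above the lumen. Clipping could flatten peak tops, and stretching could lift some noise above the threshold, but marker brightness is matched, so both groups should be treated much alike. To erase the difference, processing would have to remove about half the embedded peaks while sparing the surface-grown ones. Even false peaks would need to be numerous: if the true counts were four and eight, one spurious peak per line would still leave a ratio of 1.8.

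Then I consider rotation and smoothing, which could merge neighbouring membranes, especially in the more crowded cells. Rotation interpolates over roughly a pixel, and modest smoothing blurs over a few. That would matter for membranes near the resolution limit, but these are well resolved, so I expect few losses.

I therefore expect peaks per micrometre to be about twice as high in the agar-embedded roots, reflecting the real difference in membrane crossings. The student can proceed as planned, using the same contrast rule, smoothing width and prominence threshold for both groups.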